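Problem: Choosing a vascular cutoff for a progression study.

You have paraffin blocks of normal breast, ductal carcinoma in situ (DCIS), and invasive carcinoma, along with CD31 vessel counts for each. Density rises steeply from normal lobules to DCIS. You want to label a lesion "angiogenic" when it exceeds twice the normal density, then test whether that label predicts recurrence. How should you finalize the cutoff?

Likely trouble: The normal baseline may be too low. Most capillaries in normal lobules can stain for CD36 with no detectable CD31 or von Willebrand factor (vWF), whereas carcinoma vessels are CD31-positive and largely lack CD36. Vessels around DCIS span both patterns. If CD31 finds only half of the normal vessels, a lesion could reach your cutoff just by changing its markers. Adding vWF will not repair the baseline, and CD36 alone would undercount tumors.

Remedy: Recount before classifying any lesion.

1. Stain all specimens for CD36 and CD31 in separate channels on the same section. Include vimentin to help reject CD31-positive plasma cells.
2. Set thresholds against controls without primary antibody. Titrate CD31 on lobular capillaries, since a bright arteriole does not establish sensitivity.
3. Outline intralobular, interlobular, and tumor stroma separately. Select fields by anatomy, because CD31 hotspots can bypass capillary beds.
4. Exclude adipocytes, which also carry CD36, by morphology.
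5. Validate a pilot set of CD36-only structures by looking for single-file red cells, a laminin sheath, and continuity with CD31-positive vessels.
6. Count every vessel carrying either marker once, merging CD36-positive pericytes with their vessel.
7. Calculate density as (CD36-only + CD31-only + double-positive vessels) / area, and report each class's share.
8. Rebuild the cutoff from this density, then see which lesions change category across plausible staining thresholds.

Verification: Findings differ between laboratories, so measure the effect in your own blocks. For each group, calculate m = CD36-only vessels / all vessels. CD31 alone inflates the lesion-to-normal ratio by (1 − m in lesion) / (1 − m in normal). If this factor is well above one, your original labels mixed vessel abundance with vessel phenotype, and the two should enter the recurrence analysis separately.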